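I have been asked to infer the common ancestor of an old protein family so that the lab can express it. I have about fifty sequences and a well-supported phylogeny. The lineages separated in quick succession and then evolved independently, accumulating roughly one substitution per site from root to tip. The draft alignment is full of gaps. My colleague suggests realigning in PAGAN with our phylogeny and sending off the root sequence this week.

That quick root could contain avoidable errors. In deep, gappy, star-like families, even the correct guide tree can worsen PAGAN or Clustal Omega near the root while helping shallower nodes. I will use MAFFT L-INS-i (`--localpair --maxiterate 1000`), which tends to recover roots better, and cross-check with PRANK, which does benefit from our tree. I will reconstruct from both untrimmed alignments on our phylogeny and flag disagreements. An overlong ancestor is suspect, since splitting homologous residues across columns seems more harmful than overmerging. This advice rests on simulations, so I can check it by simulating on our tree.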